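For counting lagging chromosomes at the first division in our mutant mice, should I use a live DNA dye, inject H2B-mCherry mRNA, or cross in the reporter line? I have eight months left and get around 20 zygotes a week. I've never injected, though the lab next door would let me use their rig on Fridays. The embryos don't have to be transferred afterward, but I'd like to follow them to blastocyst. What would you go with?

I'd use a live dye. It labels every embryo starting this week, whereas learning to inject on Fridays could cost a month or two of scarce zygotes, and crossing in the reporter could take most of your eight months.

Start with SPY650-DNA at 1:1000 to 1:2000 in KSOM, loading for two hours and leaving it in through first division. Image at low power every 3 to 5 minutes with 2 µm steps, at 37 °C in 5% CO2. Then wash and culture the embryos individually in the incubator, so you can match each division to its blastocyst outcome.

DNA dyes and light can themselves cause segregation errors, so spend two weeks on a wild-type pilot. Find the lowest dose that shows single chromosomes, and compare blastocyst rates with unstained, unimaged siblings. If the signal is weak, try removing the zona with brief acid Tyrode's before staining, rather than adding dye or light. This can make zygotes much brighter with SPY555-DNA, but is less certain for SPY650, so compare with intact siblings. Stripped embryos are fragile and sticky, and need their own exposure settings and unstained controls. Afterward, run both genotypes together, prepared identically, and score blind, with a laggard definition fixed beforehand.

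If the dye is still too dim or harms development, switch to H2B-mCherry mRNA at about 20 to 50 ng/µl, injected into the cytoplasm at least three to four hours before mitosis. It usually gives better contrast and suits imaging later divisions too. Ask a neighbor to inject the first batches while you practice on spares. The reporter only wins if it is already on your mutant background or the project will outlast your deadline.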